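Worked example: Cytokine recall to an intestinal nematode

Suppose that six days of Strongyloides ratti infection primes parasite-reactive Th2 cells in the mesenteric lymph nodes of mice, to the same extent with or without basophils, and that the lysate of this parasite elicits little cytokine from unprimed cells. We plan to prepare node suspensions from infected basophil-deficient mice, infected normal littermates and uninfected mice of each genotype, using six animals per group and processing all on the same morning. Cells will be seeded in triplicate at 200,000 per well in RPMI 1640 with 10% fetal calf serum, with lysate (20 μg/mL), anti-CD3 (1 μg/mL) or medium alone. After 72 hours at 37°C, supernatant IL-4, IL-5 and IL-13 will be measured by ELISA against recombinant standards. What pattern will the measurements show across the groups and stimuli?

Your comparison depends on equal numbers of seeded cells being comparably able to respond. Uninfected nodes contain fewer activated cells, and resting lymphocytes do die in culture, so poor survival could conceivably make the response look infection-specific. However, that would require most control cells to be lost, which is unlikely with fresh nodes processed together and cultured for three days in serum. You have also stipulated that unprimed cells respond little to lysate, so better survival would not erase the difference. Anti-CD3 provides a useful check, although naive cells make little Th2 cytokine even when healthy. If those wells read low, visible blasts or a viability stain would settle the matter.

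The genotypes also differ in whether basophils can enter the culture. Basophils can release IL-4, so equal priming need not guarantee identical supernatants. To separate the groups, though, they would have to supply or induce a substantial share of the cytokine. They are very scarce in node suspensions, and little parasite-specific IgE should be available to arm them by day six. Primed T cells should dominate the output, particularly for IL-5 and IL-13.

You should therefore see clear lysate-induced IL-4, IL-5 and IL-13 in both infected groups, with no consistent difference between basophil-deficient mice and their littermates. Both uninfected groups should stay near background with lysate. Medium alone should give little, perhaps with some spontaneous release from infected nodes. Anti-CD3 should elicit strong Th2 cytokine production from both infected groups, often matching or exceeding lysate, and considerably less from uninfected mice, again regardless of genotype. IL-4 may read lower than the other two because the cells consume it. This pattern would reflect infection-induced Th2 recall that does not require basophils.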